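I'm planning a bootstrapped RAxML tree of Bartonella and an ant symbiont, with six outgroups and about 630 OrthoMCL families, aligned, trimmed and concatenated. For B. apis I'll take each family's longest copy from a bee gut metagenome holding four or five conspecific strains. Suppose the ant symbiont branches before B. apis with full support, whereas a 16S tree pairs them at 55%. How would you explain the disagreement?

Consider what each support value responds to. A bootstrap measures how consistently resampled columns favour a split. Your 16S alignment has about 1,500 positions, few of them informative among these relatives, so 55% may rest on a handful of substitutions. Your concatenation probably has around 200,000 amino acid positions. If the two organisms were not sisters at all, a weak 16S pairing could easily appear by chance or through shared ancestral states.

The metagenome could matter because choosing the longest copy makes your B. apis a mosaic of strains. To change the order, though, many copies would have to come from lineages on different sides of the ant symbiont's divergence. Four or five conspecific strains should be far closer to one another than to that symbiont, so any of them gives essentially the same deep placement. Mixing mainly perturbs the terminal branch. An occasional paralogue or misassigned contig could slip in, but it is unlikely to overturn 630 families.

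Systematic bias could also give full support without a true early split. If the ant symbiont evolves quickly or resembles the outgroups in composition, it could be pulled towards the root. That pull would have to outweigh the real signal across the concatenation, and a 55% pairing is very little evidence that it has. Amino acid recoding and removal of the fastest sites would test this, since an artefactual order should weaken or switch.

I would explain the disagreement as poor resolution in 16S, which has not really supported an alternative. Take the protein tree as the better estimate, with the ant symbiont diverging first and B. apis closer to the remaining Bartonella. Report the 16S node as unresolved and describe B. apis as a composite of conspecific strains. You do not need strain mixing or horizontal transfer of 16S to account for this result.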